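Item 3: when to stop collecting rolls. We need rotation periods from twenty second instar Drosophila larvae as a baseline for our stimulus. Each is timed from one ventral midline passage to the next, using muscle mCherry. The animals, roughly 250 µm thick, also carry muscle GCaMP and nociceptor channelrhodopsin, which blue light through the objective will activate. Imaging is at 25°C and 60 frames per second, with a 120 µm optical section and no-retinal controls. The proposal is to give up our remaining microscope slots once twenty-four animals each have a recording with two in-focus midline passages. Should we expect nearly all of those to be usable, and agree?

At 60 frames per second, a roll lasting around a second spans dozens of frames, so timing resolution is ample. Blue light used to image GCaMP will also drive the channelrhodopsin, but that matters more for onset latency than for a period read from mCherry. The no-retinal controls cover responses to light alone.

What could make a qualifying recording useless? The 120 µm section covers about half the animal, so it may show mainly the shortening muscles inside the bend or mainly the lengthening ones outside it. With the light coming from one side, one view could be more common than the other. If we needed calcium traces from both states, that could greatly change the number of animals required.

Here we need only two time points from each animal. The midline is identified in mCherry, which remains visible regardless of muscle activity, and a revolution brings it back to the same position in either view. Any influence of the stimulus on rolling speed belongs in the result, since this is a baseline for that stimulus.

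Is the margin adequate? The obvious losses, animals that do not roll and clips that lose the landmark, are excluded before the twenty-four are counted. That leaves four spares for an occasional irregular turn.

We should expect nearly all to be usable and agree to give up the remaining slots once twenty-four animals have qualifying recordings.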